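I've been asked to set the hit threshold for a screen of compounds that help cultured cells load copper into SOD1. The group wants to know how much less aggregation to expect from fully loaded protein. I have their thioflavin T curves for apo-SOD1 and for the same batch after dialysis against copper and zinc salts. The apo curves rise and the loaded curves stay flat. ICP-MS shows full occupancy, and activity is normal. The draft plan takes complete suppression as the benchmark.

My threshold would rest on that flat curve, so I need to know whether protein loaded inside a cell behaves the same way. Copper added in a tube can catalyze irreversible oxidation of free cysteines, and neither ICP-MS nor activity would reveal it. If that contributes to the flat curve, I could set a target that no compound can reach.

First I'll get SOD1 that was never stripped and measure its metals, expecting the copper sites to be partly empty.

Then I'll compare its thiols with those of the apo and loaded samples. I'll incubate each at 0.5 mg/ml with 3 mM freshly dissolved 5 kDa maleimide-PEG in 1% SDS, at pH 7 and 37 °C for three hours, and run SDS-PAGE. Every tagged cysteine moves the band up. Buried ones may react poorly, so the unstripped lane is my reference. If the loaded sample shifts less, I'll check its intact mass for gains of 32 or 48 Da, and see whether labeling recovers after I reduce it and remove the reductant.

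Next I need conditions where cell-metalated protein does aggregate. I'll shake both metalated samples with a Teflon bead at 37 °C in 0.1 M TCEP at pH 7. I expect lags of roughly 10 to 35 hours, so I'll allow several days. I'll also strip the loaded sample again to see whether its aggregation comes back.

If its thiols are intact and the inhibition reverses, I can attribute the suppression to metal. If not, I'll work from unstripped versus apo-protein at the measured occupancy. That outcome wouldn't prove oxidation causes the block, since the loaded sample probably holds more copper too.

For today, I'll tell the group that the loaded preparation gained no fluorescence during the run, that we haven't separated binding from modification, and that the threshold should wait.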